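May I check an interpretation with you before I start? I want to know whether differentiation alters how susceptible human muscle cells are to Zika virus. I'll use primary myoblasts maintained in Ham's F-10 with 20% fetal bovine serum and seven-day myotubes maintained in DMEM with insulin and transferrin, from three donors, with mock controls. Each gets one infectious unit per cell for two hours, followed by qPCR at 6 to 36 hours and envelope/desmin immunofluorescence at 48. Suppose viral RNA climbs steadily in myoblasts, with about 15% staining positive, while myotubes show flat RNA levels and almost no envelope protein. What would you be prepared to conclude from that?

One infectious unit per cell would reach about 63% of cells if they were as susceptible as those used for titration, so 15% positive myoblasts indicates moderate susceptibility, far from saturation. A Zika replication cycle takes roughly 12 to 24 hours, so 36 to 48 hours allows at least one full round. Even a twofold slowdown in myotubes should leave some rise in RNA and some envelope staining.

The main competing explanation is the medium. Reducing 15% positive cells to below 1% requires more than a fifteenfold effect, and flat RNA requires suppressing an increase that would typically be tens of times or more. DMEM routinely supports Zika replication with little or no serum. Its glucose, roughly 5 to 25 mM, and millimolar glutamine are unlikely to run out over two days with ordinary feeding. Insulin and serum withdrawal could plausibly shift replication a few-fold, but near abolition is unlikely, and 20% serum is, if anything, more likely to hinder adsorption than help it. Infecting myoblasts freshly switched into differentiation medium would check this cheaply.

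Dose is the other consideration, since one myotube may contain ten or more nuclei. Counting nuclei gives each myotube several infectious units. Counting whole myotubes gives less virus per unit of membrane, but still about one unit per cell. Neither readily explains an almost complete absence of infection. Residual inoculum can account for the flat RNA signal, whereas rising RNA together with envelope protein in desmin-positive myoblasts indicates real replication in muscle cells.

If the pattern holds across the three donors, the reasonable conclusion is that primary human myoblasts support Zika replication, while differentiated myotubes are largely resistant under these culture conditions, most likely because of differentiation. The data do not locate the block at entry or a later step, and they do not establish release of infectious progeny or resistance of mature muscle in vivo.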